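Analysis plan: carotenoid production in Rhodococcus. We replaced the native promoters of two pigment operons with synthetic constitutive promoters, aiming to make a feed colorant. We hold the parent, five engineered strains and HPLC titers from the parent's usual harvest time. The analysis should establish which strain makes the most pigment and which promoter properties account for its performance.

The primary outcome will be each strain's titer at its own best harvest time. Constitutive promoters can start production later than native ones and sustain it longer, so the existing samples may underrate the engineered strains. Limited evidence from Streptomyces suggests a delay of about half a day. Any delay in Rhodococcus must be measured.

We will sample triplicate cultures every 12 h for at least 96 h, adding points between 12 and 30 h and continuing until titers level off. Each sample will provide dry biomass and individual carotenoid concentrations. Onset will be reported as the interval between the last negative and first positive samples.

Reporter fusions to every native and synthetic promoter will follow the same schedule, in the production host and medium. Specific activity will be (sample activity − promoterless activity) / dry biomass. We will report timing and strength separately and verify cluster expression by measuring RNA.

Balance will be assessed against single replacements, since strengthening both operons can lower total output. Pigment yield will decide the final choice.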